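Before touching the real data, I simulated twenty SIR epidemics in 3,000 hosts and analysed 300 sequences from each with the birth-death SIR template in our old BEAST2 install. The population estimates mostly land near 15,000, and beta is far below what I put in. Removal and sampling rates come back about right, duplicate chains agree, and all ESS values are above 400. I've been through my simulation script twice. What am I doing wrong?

Quite possibly nothing. With default priors, BEAST2 v2.1.3's birth-death SIR model can overestimate population size severalfold and put beta far too low, while mixing well and recovering removal and sampling rates. The cause is unclear and not every setup shows it, so confirm it in yours. The tree informs beta times population size much better than either alone, so compare that product with the truth for each posterior sample. The errors may only partly cancel.

I'd check these in order:

1. The method or old implementation is the likeliest source. Check your version, and repeat in a separate install with the latest phylodynamics package. Since BDSIR approximates SIR dynamics with piecewise constant rates, also fit complete epidemics with more intervals. Fixing the true tree rules out reconstruction error, but is unlikely to cure this. If the credible intervals still consistently exclude 3,000, send the maintainers an example.

2. The population prior may be contributing, especially if sampling stopped before the peak. Sample from the prior, then refit a few datasets with a very different one. If the estimates follow it, sample through the decline or constrain population size with outside data. Estimates that move away from the prior can still be biased.

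3. Your definitions of beta may differ. If your script divides by population size and the template doesn't, that adds a factor of 3,000, although it wouldn't explain the inflated population.

A few epidemics simulated in MASTER or ReMASTER will test your script better than a third reading. If the bias persists, keep BEAST2 for removal and sampling, and estimate population size and beta by approximate Bayesian computation with a tree-shape kernel. This seeks parameters whose simulated trees resemble yours, and can recover those two better, but test it on your simulations first. Alternatively, try EpiInf's particle filter, or report only reproduction numbers once your simulations show that those are recovered.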